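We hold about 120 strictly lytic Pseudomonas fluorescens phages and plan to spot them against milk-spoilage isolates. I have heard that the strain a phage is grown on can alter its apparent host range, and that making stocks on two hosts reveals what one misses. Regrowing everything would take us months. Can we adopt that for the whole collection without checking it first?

At that cost, check first. In temperate Vibrio anguillarum phages, the propagation host can shift spot range severalfold, and stocks can differ despite identical genomes, CsCl purification and matching annotated host restriction-modification systems. Your lytic Pseudomonas phages could share that behaviour, but it is an extrapolation. Grow one plaque-purified phage on two hosts and compare equal-titre stocks across the panel, with dilutions to distinguish plaques from inhibition. Add second hosts wherever that takes little effort, and hold off on wholesale regrowth until a pilot shows a reproducible difference.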